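Can a generous helping of reagent be as bad as a stingy one? Chemists who tag ketones in natural organic matter, by converting them to amines, find that it can. Labelling peaks at a middling dose, and a large excess gives nearly as little product as an underdose. Nobody knows why.

The general difficulty is that a safety margin assumes a plateau. Where the response is a hill, too much looks just like too little.

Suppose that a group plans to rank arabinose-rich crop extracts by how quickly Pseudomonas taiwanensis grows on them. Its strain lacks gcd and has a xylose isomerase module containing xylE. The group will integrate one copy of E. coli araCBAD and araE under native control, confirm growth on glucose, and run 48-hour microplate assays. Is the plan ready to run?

This plan also contains a margin that nobody has compared with a smaller one, and it could lie on the downhill side. The transporter AraE is the extra reagent, and growth is the product, although the resemblance implies no shared mechanism. If the addition stalls the cells, good extracts will score as poor, and the ranking may reflect which wells happen to contain mutants.

In this background, araE can cause long, variable lags on arabinose even as a single, natively controlled copy, probably because induction makes too much transporter. The glucose test would miss this. By contrast, araCBAD alone can support good growth, so here the gentler dose to try is none at all.

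Experience differs among laboratories, and the group should check before screening. It should build araC and araBAD with their native divergent promoters, keep the araE version as a separate variant, and follow independent clones of each on 24 mM arabinose for up to a week. It should then score lag apart from growth rate, and screen extracts with whichever design starts promptly and reproducibly.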